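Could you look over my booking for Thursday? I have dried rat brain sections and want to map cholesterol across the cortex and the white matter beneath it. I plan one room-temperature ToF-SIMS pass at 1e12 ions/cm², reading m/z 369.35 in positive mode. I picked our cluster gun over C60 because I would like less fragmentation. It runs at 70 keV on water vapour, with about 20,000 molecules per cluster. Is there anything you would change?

The usual approach is to pick the softest beam, and its flaw is that less fragmentation need not mean more counts. This matters when the soft beam is Ar/CO2, which gives less m/z 369 than 40 keV C60 in a single pass over dried brain and can leave grey matter nearly blank.

Your gun runs on water, so go ahead as booked. Water clusters enhance ionisation and show cholesterol clearly in both grey and white matter. They are already the recommended starting point for cortex.

Your cluster size is suitable too. Energy per mass is 70,000 eV / (20,000 × 18 u), or about 0.19 eV/u, which is essentially the positive-mode target of 0.20.

On Thursday, measure the beam current to set the dose, and check on a spare section that cholesterol appears throughout. Then acquire your images. Average about five areas each in cortex and corpus callosum, reporting yield as counts / (dose × area). Before reading their ratio as abundance, compare it with independently measured concentrations.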